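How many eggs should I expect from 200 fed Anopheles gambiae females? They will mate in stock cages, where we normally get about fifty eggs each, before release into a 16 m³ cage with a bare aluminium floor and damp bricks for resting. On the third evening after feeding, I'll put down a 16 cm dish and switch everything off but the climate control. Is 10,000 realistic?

Best answer: People will warn you about mating in an unfamiliar cage, but yours will have mated already. The weak point is that you're carrying a yield over from a space where the target is hard to miss to one where it is dwarfed by a possible imitation. Animals can produce just as much there while delivering less to the collector.

Bare aluminium probably looks like water to these females, and in darkness they often lay on it. They may well produce 10,000 eggs, but expect fewer in the dish. There is no reported figure for the shortfall, and it wouldn't show that they had fed poorly.

To improve your chances, leave one more thing switched on: a dim, cool lamp directed at the dish until morning. Set the dish by the bricks before dusk, and use just enough light to make it stand out. Wipe and mark a few floor squares too, so that you can estimate the strays before comparing your total with 10,000.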